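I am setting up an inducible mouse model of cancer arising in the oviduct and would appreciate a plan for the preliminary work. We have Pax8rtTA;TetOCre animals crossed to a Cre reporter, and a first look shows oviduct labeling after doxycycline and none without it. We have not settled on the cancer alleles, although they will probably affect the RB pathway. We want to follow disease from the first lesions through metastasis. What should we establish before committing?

Establish what happens in the thymus of animals that never receive doxycycline. With this driver, thymic epithelium recombines unprompted even though the oviduct stays off. Because recombined cells pass the change to their descendants, a growth-promoting allele magnifies the problem. With the entire RB family inactivated, expect that thymic enlargement could fatally compromise breathing within a couple of months. A survey confined to Pax8-expressing organs would give no warning.

First, select tissues by promoter expression, known leak and the harm your alleles could cause. For you, that puts oviduct, ovary and thymus at the top, followed by uterus and kidney.

Second, form two age-matched reporter groups of about six. Give one 2 mg/mL doxycycline in drinking water for two weeks, and keep the other entirely unexposed.

Third, dissect an identical set of organs from everyone. Without untreated thymus, you cannot tell leak from induced activity in the wrong place.

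Fourth, identify epithelium in thymic sections with EpCAM or keratin, and calculate reporter-positive epithelial cells ÷ all epithelial cells. Measuring the organ in bulk dilutes the answer with thymocytes.

Fifth, interpret the organs separately. You should find oviduct label only after treatment, no ovarian surface label, and thymic label in both groups. The published basis for the thymic leak is small, so rely on your colony's measurements.

Sixth, if the thymus is labeled, test your chosen genotype in a small group with and without induction, however normal the reporter thymi look. Check breathing up to the planned endpoint, and compare thymic weight and histology with those of Cre-negative littermates. Genotype matters here. Rb1 deletion alone may be milder because p107 and p130 can compensate. Deleting Brca1 or Brca2 with Pten and Trp53 is not known to enlarge the thymus, although subtler immune effects remain untested.

Finally, if overgrowth develops, do not bother reducing the dose. Restrict the work to early lesions, validate an Ovgp1-based driver, or transplant oviduct organoids recombined in culture into the ovarian fat pad.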